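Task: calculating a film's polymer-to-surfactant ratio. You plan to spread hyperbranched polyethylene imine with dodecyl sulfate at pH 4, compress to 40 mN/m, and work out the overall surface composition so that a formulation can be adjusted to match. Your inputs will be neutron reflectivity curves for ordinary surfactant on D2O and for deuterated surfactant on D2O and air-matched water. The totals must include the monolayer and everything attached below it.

Before adding up any layers, compare a fit with shared patch coverage against fits that free one isotopic contrast at a time, allowing zero. Keep the shared version if it is about as good.

The reason is that, in these films, deuterated surfactant on D2O resolves nothing under the monolayer, while the remaining two contrasts jointly fit approximately 40% coverage of polymer-wrapped surfactant patches. Forcing agreement can bias both totals in your ratio. It remains undecided whether deuteration changes the structure or this contrast simply misses it.

If freeing one contrast clearly helps, suspect the model first. Repeat the shared fit with other plausible polymer depth profiles and proton exchange fractions, which describe how much polymer hydrogen swaps with the water. If the misfit disappears, leave coverage shared.

If deuterated surfactant on D2O still will not fit, separate it alone. Keep layer thicknesses and monolayer parameters, including bound polymer, common to all curves, with equal moles of chains and headgroups. Tie the volume fractions of the patches and the polymer under them across the other two contrasts, and allow both to reach zero in the separated one. That curve now places no constraint on the patches. Record its zero as "no structures resolved," and do not average it into the totals.

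If you want to say that composition really changes with isotope, run ellipsometry, which measures surface material optically, on repeat films of each composition at 40 mN/m. Subtract each bare liquid's signal and average over time. A reproducible shift matching the fitted change supports the claim. Matching signals direct you to the model or contrast sensitivity. Scatter as wide as the expected shift permits no claim.

Finally, calculate each component's moles per area as Γ = Σφd/Vm, summing its volume fraction φ times thickness d over the layers and dividing by its molar volume Vm. Carry the uncertainty in the polymer profile through, and report the ratio with the contrasts that determined it.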